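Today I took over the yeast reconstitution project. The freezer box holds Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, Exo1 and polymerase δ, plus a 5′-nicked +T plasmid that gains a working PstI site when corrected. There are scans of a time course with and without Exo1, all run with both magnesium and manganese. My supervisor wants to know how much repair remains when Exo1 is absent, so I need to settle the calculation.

Most people would zero the assay on a lane without Mlh1-Pms1, and that was my first thought. But PstI nicks the insertion-free strand even when the T is still there. If Mlh1-Pms1 cuts the other strand within roughly five nucleotides, I get product bands from uncorrected plasmid. A lane that cannot nick will never show me that, and my weak Exo1-free signal is where it matters most.

First, I'll give closed, supercoiled +T plasmid PstI alone. Open circles would mean it cuts one strand. I'll follow up with short heteroduplexes already nicked beside the mispair.

Second, I'll see whether we can build a C-C version, which would reduce the problem without entirely removing it.

Third, and above all, each +T time point needs a twin with buffer in place of polymerase. Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, DNA, nucleotides and both metals stay. The Exo1 series needs its own twins, since Exo1 may widen nicks into uncuttable gaps.

Fourth, I'll cut with PstI and the linearizing enzyme, and score each lane as 100 × fragments / (fragments + full-length linear DNA). My estimate is the complete tube minus its twin, with both readings shown. It won't be exact, as polymerase might really fix some of the molecules I'm subtracting.

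Fifth, I'll run one twin with endonuclease-dead Mlh1-Pms1. Its bands should vanish if nicking explains them.

That leaves nonspecific Exo1 excision and polymerase δ strand displacement. Using less enzyme or moving the nick to the 3′ side should help. I mustn't subtract a tube without Msh2-Msh6, since the complex can hold displacement down by binding PCNA and I could remove too much. My recognition test will be Msh2-Msh6(F337A), which keeps that restraint but is defective in mispair binding. Mispair-dependent repair should disappear. If omission gives more displacement than F337A, I'll know suppression operates here.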